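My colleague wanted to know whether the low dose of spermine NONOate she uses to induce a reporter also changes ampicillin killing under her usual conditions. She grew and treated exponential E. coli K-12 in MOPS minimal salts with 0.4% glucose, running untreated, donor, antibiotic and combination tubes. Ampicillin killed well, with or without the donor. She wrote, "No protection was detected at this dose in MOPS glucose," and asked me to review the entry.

Her conclusion stands. A negative result deserves a repeat in another medium when enteric cells were treated in rich broth, where they seem to keep enough proton motive force under nitric oxide for a β-lactam to go on killing. Her cells were already in minimal glucose, so broth cannot have concealed anything.

She should finish as usual by dividing final by initial CFU for each tube, then taking log10 of combination survival over ampicillin survival. She can report the mean and its uncertainty beside her sentence, which already names the conditions it covers.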